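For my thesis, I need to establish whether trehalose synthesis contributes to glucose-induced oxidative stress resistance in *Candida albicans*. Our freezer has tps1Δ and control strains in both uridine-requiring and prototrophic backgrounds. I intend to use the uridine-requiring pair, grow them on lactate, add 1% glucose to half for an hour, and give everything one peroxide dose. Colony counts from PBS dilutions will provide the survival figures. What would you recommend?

Change the dilution step first, because lactate-grown tps1Δ loses viability in PBS. An unstressed control corrects for this only if peroxide-treated cells lose the same fraction, which is not established.

Dilute in 1 M sorbitol, take the matched prototrophic pair, and lower the dose for the more sensitive mutant. Within each strain, use the same dose with and without glucose. Under those conditions, glucose raises wild-type survival but lowers the mutant's. With PBS and uridine auxotrophs, trehalose synthesis can look unnecessary. Nobody knows which difference is responsible, so make all three changes.

Sorbitol may not give full recovery, so check it beforehand. Split every combination of strain, glucose and peroxide, including the untreated controls, between sorbitol and fresh medium. Plate after 20 minutes. Because cells can multiply in medium, assess any mutant deficit against the control strain's.

Go ahead with sorbitol if its counts stay near those in medium and the mutant does no worse in any treatment. If not, withhold your verdict on TPS1 until you have run the assay in a diluent that passes.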